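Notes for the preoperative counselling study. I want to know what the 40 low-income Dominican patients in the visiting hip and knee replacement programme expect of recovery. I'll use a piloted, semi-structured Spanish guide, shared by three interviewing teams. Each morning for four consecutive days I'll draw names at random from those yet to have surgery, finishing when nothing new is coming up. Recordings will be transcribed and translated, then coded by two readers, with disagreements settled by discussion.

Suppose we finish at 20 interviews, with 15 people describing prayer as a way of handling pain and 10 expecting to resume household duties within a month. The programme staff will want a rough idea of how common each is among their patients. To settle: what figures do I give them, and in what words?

You will have heard from half the programme, chosen by lot, which is a reasonable basis for rough figures. The draw does favour people scheduled later, since they remain eligible on more mornings. With ten operations and five interviews a day, roughly four fifths of your sample could come from the later half of the list. Even so, a 20-point difference between early and late patients would shift your estimate by only about six points. Prayer is unlikely to track the schedule, although recovery expectations could, so check whether the more complex cases were grouped on particular days.

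The other concern is that a semi-structured interview records what people mention. A shared, piloted guide should cover pain and recovery consistently enough, but anyone who was not asked and said nothing should not be counted as a no. Stopping when no new themes appear should have little effect on the frequency of two such common ones.

I would tell the staff: "We interviewed 20 of the 40 patients, drawn at random from those still awaiting surgery. Fifteen, about three quarters, described using prayer to handle pain. Ten, about half, said they expected to resume household duties within a month. These are rough guides for this group, and others may share these views without having mentioned them." If they want a margin, allow roughly 15 percentage points either way for sampling, or about 24 to 35 of the 40 for prayer and 14 to 26 for household duties. Future groups may differ more.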